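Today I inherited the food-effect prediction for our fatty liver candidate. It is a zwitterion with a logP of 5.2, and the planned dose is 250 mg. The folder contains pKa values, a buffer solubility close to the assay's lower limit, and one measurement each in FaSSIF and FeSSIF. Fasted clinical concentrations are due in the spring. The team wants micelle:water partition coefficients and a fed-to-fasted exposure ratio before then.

I could fit those two numbers today, but neither medium contains fatty acid. With a molecule like ours, oleic acid might remove half the fasted solubility. I would then predict too much fasted exposure and too little gain from food. That behaviour is poorly established across compounds, so I need my own matched measurements.

First I'll make four media. The fasted base is 3 mM taurocholate with 0.75 mM phosphatidylcholine, and the fed base is 15 mM with 3.75 mM. Each gets a twin containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL for fasted and 6.5 and 0.72 mg/mL for fed. I'll mix ethanolic stocks, dry them, and redisperse in phosphate buffer, using acetate for pH 5.

I'll run the fasted twins at pH 6.5 and the fed twins at 5, 6.5 and 7, because lipid could hurt at one pH and help at another. I'll record final pH and plan dilutions for fivefold changes either way. Spare vials go to oleic acid alone, since extra buffer blanks may be unreadable.

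My equation is S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). S0 and Si are the neutral and ionized aqueous solubilities, Kn and Ki the corresponding coefficients, B the bile salt concentration, and W 55.6 M. Nothing in it distinguishes the twins, so pooling would erase the difference I care about. I must fit the standard and supplemented pairs separately, starting from fasted pH 6.5 and fed pH 5.

Next I'll examine the fasted residuals, see where the other pH values depart, and vary the uncertain S0. I'll also compare cell permeability in fasted and fed media at equal pH, below saturation. If it rises with micelles, I'll consider letting total concentration drive absorption.

Finally, I'll simulate both states with both sets and report both ratios, leaning toward the supplemented one. The spring fasted data will be the test, because fed exposure may be permeability-limited and agree with either.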